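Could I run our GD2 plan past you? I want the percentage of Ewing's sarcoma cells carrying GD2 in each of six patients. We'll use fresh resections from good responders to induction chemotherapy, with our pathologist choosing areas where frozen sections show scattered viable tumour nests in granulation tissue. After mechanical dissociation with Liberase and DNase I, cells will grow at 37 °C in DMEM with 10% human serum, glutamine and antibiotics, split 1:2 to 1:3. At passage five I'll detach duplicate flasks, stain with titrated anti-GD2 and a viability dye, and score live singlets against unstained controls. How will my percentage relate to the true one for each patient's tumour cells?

Let's start with what enters the flask. Scattered nests in granulation tissue give us a few chemotherapy-exposed tumour cells among many fibroblasts, vessels and leukocytes. The leukocytes mostly disappear, but wound fibroblasts thrive on plastic in serum, whereas primary Ewing's cells often attach and grow poorly.

Now we can put rough numbers on the competition. Five splits at 1:2 to 1:3 mean five to eight doublings, or about 30- to 240-fold expansion, on top of the initial outgrowth. Suppose, generously, that tumour makes up 20% of attached cells and doubles every six days, against two days for stroma. In two weeks, tumour expands about fivefold and stroma about 130-fold, leaving roughly 1% tumour. Even equal growth would leave us at only 20%.

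Our live singlet gate counts all of these cells. A tumour that is truly 80% positive could therefore read near 1%. Some mesenchymal stromal cells also carry GD2, so even the positives need not be tumour, and duplicate flasks would share the same error.

So our percentage will mostly describe cultured stroma. It will probably greatly underestimate GD2-rich tumours, could overestimate negative ones, and won't reliably rank the six patients. We should stain freshly dissociated tissue, gating on CD99-bright, CD45-negative cells and confirming their identity by the patient's EWSR1 rearrangement, since stroma can also express CD99. If cells are too scarce, we can score GD2 within the nests on frozen sections. Any culture would need its tumour fraction measured, for example by EWSR1 FISH, before we interpret it.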